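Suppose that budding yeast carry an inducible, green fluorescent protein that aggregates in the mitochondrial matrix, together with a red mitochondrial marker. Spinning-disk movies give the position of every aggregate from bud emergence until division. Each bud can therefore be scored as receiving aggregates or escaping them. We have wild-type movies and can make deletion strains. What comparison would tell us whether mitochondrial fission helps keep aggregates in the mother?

Start with how a bud becomes positive. If each of n aggregates enters independently with probability p, the chance of receiving any is 1 − (1 − p)ⁿ. This simplification shows that inheritance falls when aggregates merge or when each is less likely to leave.

Fission beside aggregates, followed by fusion, appears to lower n. Deleting DNM1 removes that route, but unopposed fusion then creates nets, where aggregates cluster anyway. The two effects oppose each other, and retention can even exceed that of wild type. Dividing by inherited mitochondrial volume would assume evenly spread aggregates, so it cannot separate the effects.

We therefore need to remove fission while keeping tubules, which leads to these steps.

1. Compare wild type with dnm1Δ fzo1Δ, expecting slower clustering and greater inheritance. Keep dnm1Δ as a shape control.
2. Aggregates might still meet through the matrix, so add dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous. Expect almost no clustering and the greatest inheritance.
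3. Delete DNM1 first, since losing fusion first fragments mitochondria and causes mitochondrial DNA loss. Preferably add the reporter last. Verify tubules and absent fission with frames about ten seconds apart.
4. To watch n fall, start with several aggregates by inducing for about 90 minutes. Track their number, mean distance from their centroid, and location in nets or tubules for at least 90 minutes more.
5. Score positive buds in roughly 150–300 cells per strain. Because n matters, also compare at matched starting counts.
6. Estimate diffusive encounter time as t = x²/(2D), with spacing x and diffusion coefficient D relative to the mitochondrion. A time well beyond one cell cycle argues against diffusion alone.

Slower clustering with greater inheritance implicates remodeling, since both double mutants also lack fusion. Mgm1 additionally shapes cristae. The model rests on one reporter in one background, so measure your own effect sizes.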